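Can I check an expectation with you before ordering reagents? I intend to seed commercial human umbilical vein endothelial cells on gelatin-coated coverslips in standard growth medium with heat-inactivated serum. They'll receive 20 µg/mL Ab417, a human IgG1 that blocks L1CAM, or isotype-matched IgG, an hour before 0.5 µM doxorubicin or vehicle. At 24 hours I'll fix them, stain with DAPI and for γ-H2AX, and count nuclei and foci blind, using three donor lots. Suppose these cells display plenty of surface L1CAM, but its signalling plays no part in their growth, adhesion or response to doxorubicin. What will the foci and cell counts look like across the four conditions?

Let's imagine we ended up with fewer cells in the Ab417 wells although the isotype controls looked fine. What could those controls miss? The isotype antibody doesn't coat the cells, so it can't reveal damage that depends on a bound IgG1 displaying its Fc region.

One such route is killing by natural killer cells. That needs effector cells in numbers at least comparable to their targets, and our passaged commercial endothelial cultures contain essentially none. It could matter in blood or a co-culture, but not on these coverslips. The other route is complement, but we have heat-inactivated the serum, and endothelial cells carry their own complement regulators. With both routes closed and L1CAM signalling irrelevant, the antibody should simply bind without affecting our readouts.

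Could we instead be misled by the doxorubicin? At 0.5 µM for 24 hours, it should cause clear DNA damage and arrest growth, with some cell loss. Some nuclei may stain too densely to resolve individual foci, so we should record nuclear γ-H2AX intensity too, but this would affect both antibody arms equally.

We should therefore see two matching pairs. Isotype plus vehicle and Ab417 plus vehicle will have similar, higher cell counts and few foci, apart from some in replicating cells. Isotype plus doxorubicin and Ab417 plus doxorubicin will have many more foci and fewer nuclei, to the same degree. Donor lots may differ in baseline and sensitivity, but within each lot Ab417 should neither protect nor harm.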